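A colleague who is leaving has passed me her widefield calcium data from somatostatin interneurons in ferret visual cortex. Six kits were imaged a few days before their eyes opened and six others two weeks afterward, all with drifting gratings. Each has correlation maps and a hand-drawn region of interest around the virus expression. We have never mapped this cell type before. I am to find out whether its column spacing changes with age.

The natural first move is to get a wavelet spacing for each kit and run a t-test between ages. But the search returns a wavelength whether or not columns exist. If the young interneurons all respond together, their masked maps are flat-topped islands, and the edges can yield a long, column-like value. Similar injection sites would even make it reproducible. I could end up announcing that columns shrink when I had never measured any in the younger kits.

1. I will filter broadly, at 0.05–3.2 mm, since a narrow band can manufacture ripples. Then I will look for repeating patches and check whether correlation dips and recovers with distance or simply slides downward.

2. I will fit Morlet wavelets over a seed grid, using k = 7, 24 orientations and 0.005 mm steps from 0.5 to 1 mm, and average the best local wavelengths per kit.

3. The decisive step is to fill each kit's own region with a constant correlation and repeat that exact fit. Should her code subtract the mean, I will use a smooth, nonperiodic decay with matched noise. Experience with this artifact is limited, so I cannot borrow anyone else's null value.

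4. At each age I will test real against null, paired by kit, and record both with the confidence interval of their difference.

5. If one age looks doubtful, I will put its masks on clearly modular maps. If the spacing holds, those masks are large enough to reveal similar columns.

6. I will compare ages only if both show patches and depart from their nulls. For a group that fails, I will write that evoked modular spacing could not be established.

Failure would not rule out hidden modules or modular spontaneous activity. Two-photon data would help, because high correlations both under 100 µm and at 300–400 µm would indicate widespread coactivation of the cells.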